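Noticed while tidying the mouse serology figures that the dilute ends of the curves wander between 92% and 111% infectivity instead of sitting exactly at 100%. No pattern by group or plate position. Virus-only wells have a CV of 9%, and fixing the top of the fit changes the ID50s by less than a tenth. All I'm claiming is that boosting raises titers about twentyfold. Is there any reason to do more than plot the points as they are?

No, plot them as they are. With a 9% CV in the virus-only wells, values from 92% to 111% are ordinary scatter around 100%, and there is no group or position pattern to chase. A shift of less than a tenth in ID50 has no bearing on a twentyfold rise.

Leave the points above 100% unclipped, let the axis run to about 120%, and use the same fitting rule for every curve. State in the methods that infectivity was normalized to virus-only wells and whether the top was fixed, then report the fold rise as a geometric mean with its confidence interval.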